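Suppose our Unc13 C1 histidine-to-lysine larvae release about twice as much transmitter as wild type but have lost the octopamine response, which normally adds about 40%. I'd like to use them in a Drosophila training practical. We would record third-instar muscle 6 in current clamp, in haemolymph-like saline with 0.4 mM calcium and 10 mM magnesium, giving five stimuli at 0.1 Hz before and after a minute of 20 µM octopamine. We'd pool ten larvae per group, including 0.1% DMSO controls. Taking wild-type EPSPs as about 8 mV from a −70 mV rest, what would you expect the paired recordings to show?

Reading EPSP amplitude as transmitter release comes from classical work on vertebrate endplates, and works best when release is low and the depolarization is small relative to the driving force. Larval muscle 6 is nearly isopotential and suits the method, but at high calcium its large EPSPs compress badly. So we should check whether your stronger mutant would have room to show an enhancement.

Taking a reversal potential near 0 mV, an 8 mV response from −70 mV implies a synaptic conductance of roughly 0.13 times the resting conductance in a simple steady-state model. Adding 40% gives about 10.7 mV. Doubling release gives about 14.4 mV, and a further 40% would give about 18.6 mV. A responsive mutant would therefore still gain roughly 4 mV, which is easy to see. Saturation of release itself is also unlikely, because 0.4 mM calcium with 10 mM magnesium keeps release probability low, and twice that remains well below what this synapse can deliver. Stimulating at 0.1 Hz causes little depletion.

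The method also assumes a constant input, whereas muscle 6 receives two excitatory axons. Gaining or losing one could produce a step as large as the drug effect. This is easily managed by having students stimulate comfortably above the threshold for both and reject recordings whose resting potential drifts by more than about 5 mV.

I would expect wild-type pairs to rise from about 8 mV to roughly 10.5–11 mV, an increase of about a third. Mutants should start at roughly 14–15 mV and stay there, with an after-to-before ratio near one, and DMSO controls should also stay flat. Five sweeps will be somewhat noisy at this low release, so individual pairs may go either way, but ten larvae per group should show the contrast. The practical should work as planned, and the flat mutant response can reasonably be read as lost octopamine potentiation.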